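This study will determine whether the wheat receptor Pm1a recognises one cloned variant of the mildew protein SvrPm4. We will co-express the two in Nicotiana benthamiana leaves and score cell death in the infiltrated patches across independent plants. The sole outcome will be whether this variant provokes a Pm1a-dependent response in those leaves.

Adding a separate trigger matters when a mapped virulence gene might act by reducing death, as SvrPm4 does with Pm4b. Our question concerns recognition alone, and active SvrPm4 itself triggers death with Pm1a in this plant.

Each leaf will carry the test pair, each partner alone, and Pm1a with active SvrPm4 as a positive control. Death with the pair but neither partner alone will indicate recognition. A negative will be interpreted only if the positive control responds and the variant accumulates. We will use ordinary pairwise co-expression.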